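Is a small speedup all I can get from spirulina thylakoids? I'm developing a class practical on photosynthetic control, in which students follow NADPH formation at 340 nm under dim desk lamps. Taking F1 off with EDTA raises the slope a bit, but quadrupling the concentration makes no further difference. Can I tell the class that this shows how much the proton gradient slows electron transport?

That would probably understate it. Spirulina is a cyanobacterium, and EDTA pulls off its light-collecting phycobilisomes too, leaving your uncoupled membranes starved of photons.

Purify phycobilisomes ahead of class. After stripping with 10 mM EDTA and washing into 10 mM MgCl₂, supply about 18 µg phycocyanin and 9 µg allophycocyanin, as intact phycobilisomes, per 5 µg chlorophyll. Supply the controls equally. Leave both in darkness for 20 minutes, then collect the membranes and compare. Stripping may now double the slope. Spirulina could differ from Synechocystis, so verify against reconstituted controls uncoupled with 5 µM FCCP.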